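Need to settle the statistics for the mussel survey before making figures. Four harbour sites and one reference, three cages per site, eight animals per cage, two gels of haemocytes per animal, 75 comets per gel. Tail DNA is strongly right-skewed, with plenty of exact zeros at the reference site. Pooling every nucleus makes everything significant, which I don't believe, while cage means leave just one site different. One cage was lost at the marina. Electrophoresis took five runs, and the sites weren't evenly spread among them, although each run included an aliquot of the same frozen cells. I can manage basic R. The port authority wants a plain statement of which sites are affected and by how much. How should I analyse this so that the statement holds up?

Use a mixed model with one value per animal and cage as a random effect. Cages are your site replicates, so pooling nuclei exaggerates significance, and the cage means may be right.

Average the two gel means for each animal, since medians could stick at zero. With lme4 and emmeans, unique cage IDs, run as a factor and the reference as the first site level:

m <- lmer(log(tail) ~ site + run + (1|cage), data = d)

e <- emmeans(m, "site", type = "response")

confint(contrast(e, "trt.vs.ctrl"))

This gives ratios to the reference with intervals adjusted for four comparisons, and accommodates the lost cage. If any animal averages zero, use square roots and report differences instead.

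- Tabulate site against run first. A site sharing no runs with others cannot be separated from run by this model.
- Plot the frozen controls, then try their log value in place of run. This is also your fallback if overlap is poor.
- Check residuals and repeat with gel medians, flagging any conclusion that changes.

Plot cage means with site estimates and intervals. Tell the authority, "DNA damage at site A was X times the reference (95% interval Y to Z)." Where the interval includes one, say no increase was demonstrated and give the upper limit, especially for the marina.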